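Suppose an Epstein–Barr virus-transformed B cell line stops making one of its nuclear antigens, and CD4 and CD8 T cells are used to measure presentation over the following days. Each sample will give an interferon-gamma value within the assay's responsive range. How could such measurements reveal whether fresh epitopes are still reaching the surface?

Recognition reflects surviving epitopes plus newly delivered ones, so a time course confounds the two. Remove the first term, and whatever returns is resupply.

In these lines, 20 minutes at pH 3.1 on ice removes detectable epitopes from both MHC classes, leaving cells able to present again. Class II therefore cannot be an acid-resistant control. Treat, neutralise, wash and reculture, fixing samples immediately and daily.

Generality beyond several EBNA1 and EBNA3B epitopes is unsettled. For new alleles, antigens or cells, confirm survival, loss and return with expression on, then measure recovery.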